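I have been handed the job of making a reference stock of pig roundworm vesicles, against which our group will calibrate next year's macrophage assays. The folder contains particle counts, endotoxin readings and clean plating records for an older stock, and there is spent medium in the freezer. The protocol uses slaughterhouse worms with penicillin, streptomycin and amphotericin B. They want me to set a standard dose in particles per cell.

A standard dose assumes that the particles and their activity come from the worms. What else from a pig's gut could reach that tube? Mycoplasma could. Those drugs won't reliably kill it, filters can let it through, and it purifies with vesicles. Nothing in the folder excludes it, since it rarely shows on routine plates and makes no endotoxin. It could pad my counts and stimulate TLR2, and every later assay would inherit an error I cannot estimate.

So I will label the old stock "mycoplasma status unknown" and send the frozen medium for PCR.

For the new stock, ciprofloxacin joins the existing drugs. I need 10 µg/mL in all seven washes, four lasting 15 minutes and three lasting an hour, then 5 µg/mL in each day's fresh medium. I will keep harvests apart until each has cleared mycoplasma PCR and agar.

Could the drug itself alter the vesicles? That hasn't been established, so I will keep some flasks without it and compare contamination, movement and activity. Only then will I set the dose.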